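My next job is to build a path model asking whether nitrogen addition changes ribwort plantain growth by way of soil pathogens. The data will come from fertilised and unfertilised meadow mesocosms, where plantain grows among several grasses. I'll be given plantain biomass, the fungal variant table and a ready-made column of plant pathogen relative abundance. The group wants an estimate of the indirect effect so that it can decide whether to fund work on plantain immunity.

The indirect effect will only mean what we want if that column represents plantain's pathogens. It could mostly track one grass specialist and still correlate with plantain biomass. I know that a single taxon of uncertain host can drive such a total in grass pots in one soil, but I'll have to check these mesocosms myself.

I'll open the variant table first, rank the guild's members, and see which respond to nitrogen. Then I'll rebuild the column without the dominant responder and rerun the model. Both versions go in my report, with their coefficients, because a path can lose significance while hardly shrinking.

I also need verified names and host records for the leading taxa. Generalists stay among the plausible plantain pathogens, and abundance alone disqualifies nothing.

If the effect holds among those pathogens, I'll support testing a plantain mechanism. If it fades, I'll attribute it mostly to that taxon, which still matters if it attacks plantain. If its host is uncertain or reportedly a grass, I'll request separate infection checks on plantain and grasses before we commit the money.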